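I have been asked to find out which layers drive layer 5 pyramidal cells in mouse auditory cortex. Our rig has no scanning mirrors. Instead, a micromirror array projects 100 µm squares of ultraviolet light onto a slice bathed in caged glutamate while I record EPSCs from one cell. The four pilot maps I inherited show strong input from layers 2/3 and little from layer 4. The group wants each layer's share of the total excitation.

What catches my eye is the size of those squares. Each releases glutamate onto parvalbumin (PV) interneurons as well as excitatory cells. PV cells fire first and can apparently stop their neighbors from spiking, so layer 4 might look weak because its local inhibition is strong. The loss varies by layer, which distorts the shares. Clamping at chloride reversal cannot restore spikes that never happened, GABA-B blockers miss this fast inhibition, and GABA-A blockers cause epileptiform activity. I need to silence PV cells briefly around each flash.

1. I will inject Cre-dependent eNpHR3.0 halorhodopsin virus into PV-Cre mice 2–4 weeks ahead and confirm that expression, which spreads only 0.5–1 mm, covers the grid.
2. I will use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5, recording with cesium gluconate near −60 mV.
3. After calibrating brief flashes for this projector, I will visit squares pseudorandomly, one every 5 seconds.
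4. Through a dichroic that reflects yellow and passes UV, I will deliver full-field 593 nm light from 7 ms before until 60 ms after each flash. It must abolish evoked spikes in cell-attached recordings from labeled PV cells.
5. I will map every cell with and without yellow light.
6. I will sum amplitudes of EPSCs beginning at 3–25 ms, excluding earlier direct responses, and subtract spontaneous rate × mean amplitude × 22 ms.
7. I will calculate shares from the silenced maps and report each layer's silenced-to-control ratio.

Near −5 mV, silencing should reduce IPSCs beginning at 2–10 ms and largely spare later ones. An EPSC rate still elevated well beyond 10 ms would suggest polysynaptic recruitment.

The evidence is thin and the mechanism inferred, so my own ratios must establish the effect here. Opsin-negative PV cells, other interneurons and cut axons mean that silenced maps remain lower bounds.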